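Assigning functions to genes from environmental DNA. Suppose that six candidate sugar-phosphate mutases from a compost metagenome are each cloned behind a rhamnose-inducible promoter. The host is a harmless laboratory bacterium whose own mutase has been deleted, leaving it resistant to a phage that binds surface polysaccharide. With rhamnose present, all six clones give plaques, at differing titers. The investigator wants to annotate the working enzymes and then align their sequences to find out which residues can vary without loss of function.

The alignment is only as reliable as the list of working enzymes. Rhamnose both induces the candidates and changes the sugars available to the host. If it relieves the host's defect, even an inactive clone will give plaques, and its damaging substitutions will be recorded as tolerated.

Before annotating anything, titer the phage on the wild type, the deletion host with empty vector and all six clones, each with and without rhamnose. Calculate efficiency of plating as the test titer divided by the wild-type titer on the same medium. The empty-vector host on rhamnose sets the baseline. Accept a candidate when it reproducibly exceeds that baseline, or when it rescues uninduced and the empty vector does not. If the baseline is already as high as the clones, retest under a non-sugar inducer before classifying them.

Neither a pathway diagram nor a negative bulk polysaccharide assay can replace this baseline, because bypasses may be unknown and traces of receptor may suffice. Evidence for sugar rescue is narrow, so it must be checked for each host and inducer.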